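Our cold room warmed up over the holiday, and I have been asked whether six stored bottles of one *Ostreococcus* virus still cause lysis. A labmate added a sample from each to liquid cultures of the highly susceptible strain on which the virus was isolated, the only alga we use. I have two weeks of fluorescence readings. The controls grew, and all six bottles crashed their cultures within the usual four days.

Do I need anything beyond these curves? If I were surveying different strains, I would add soft agarose tests, since less susceptible hosts can look untouched in liquid and still clear on plates. But this job involves only the highly susceptible isolation host, where the formats should agree, and every bottle gave a positive. There is no missed lysis to look for. I'll divide infected by control fluorescence as usual and report that all six stocks still lyse this host in liquid culture.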